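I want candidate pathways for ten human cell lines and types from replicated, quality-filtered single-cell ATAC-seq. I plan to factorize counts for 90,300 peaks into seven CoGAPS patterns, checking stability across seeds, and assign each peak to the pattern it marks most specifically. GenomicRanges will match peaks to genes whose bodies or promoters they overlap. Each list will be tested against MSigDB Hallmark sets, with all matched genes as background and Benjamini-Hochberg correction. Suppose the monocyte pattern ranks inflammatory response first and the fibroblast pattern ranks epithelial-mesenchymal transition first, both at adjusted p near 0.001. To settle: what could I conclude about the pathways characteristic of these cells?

If these rankings were wrong despite stable patterns and small adjusted p values, the likeliest source would be the conversion of peaks into genes, which neither check examines. Overlap matching discards intergenic enhancers and assigns some intronic enhancers to the wrong gene. To create these results, however, the errors would have to accumulate in inflammatory genes for monocytes and matrix genes for fibroblasts. Promoter assignments are usually reasonable, and scattered mistakes mostly dilute enrichment. Missed pathways and reshuffled lower ranks are more likely than two false leaders.

A more systematic risk is that long genes with many peaks have more chances to enter any list, which a background of all matched genes does not correct. This could flatter the epithelial-mesenchymal transition set, which includes large matrix and adhesion genes. If length dominated, though, similar sets should lead across unrelated patterns. Different leaders, each fitting its cell type, favor a biological explanation, although the p values may be optimistic. Permuting pattern labels among peaks would measure that contribution.

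The supported conclusion is that monocyte-specific accessibility is enriched at inflammatory and innate immune genes, and fibroblast-specific accessibility at mesenchymal and extracellular matrix genes. Both are credible candidate pathways characteristic of those cells. The Hallmark names describe gene membership, so the fibroblast result reflects ordinary mesenchymal identity without implying an ongoing transition, and the monocyte result is compatible with resting cells poised to respond. Establishing pathway activity would require expression or functional data.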